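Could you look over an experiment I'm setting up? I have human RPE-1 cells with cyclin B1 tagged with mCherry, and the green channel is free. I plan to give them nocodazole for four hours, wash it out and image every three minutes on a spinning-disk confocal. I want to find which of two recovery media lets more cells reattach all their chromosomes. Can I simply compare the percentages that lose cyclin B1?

Put the checkpoint protein Mad2 in your green channel first. Falling cyclin tells you that APC/C, the enzyme triggering its destruction, is active, which does not prove attachment. In W303 budding yeast released from three hours of nocodazole in raffinose/galactose, a majority of cells that fully degrade cyclin B begin with Mad2 foci, the standard sign of unattached chromosomes. That finding doesn't settle what RPE-1 cells do, but if they act similarly, a medium favoring premature exit could win your comparison.

Film both colors through washout and division, including undrugged cells in each medium. Locate the start of sustained decline in each smoothed, background-subtracted cyclin trace, and keep arrested and partial degraders separate. Score Mad2 foci at that frame, calibrating the threshold on your own controls, then repeat with neighboring frames and thresholds.

If undrugged cells score positive or the answer flips easily, recalibrate or add a marker for kinetochores, the attachment sites. If arrest foci clear before onset in both media, compare your percentages as planned. If they often persist only in treated cells, classify cells individually and compare the media by segregation of a fluorescently marked chromosome.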